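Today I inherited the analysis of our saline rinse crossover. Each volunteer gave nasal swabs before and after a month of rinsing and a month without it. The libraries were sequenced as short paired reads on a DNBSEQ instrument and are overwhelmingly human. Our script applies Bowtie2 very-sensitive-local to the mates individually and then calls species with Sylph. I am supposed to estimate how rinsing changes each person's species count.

My first thought is that processing effects cancel because everyone is their own control. But rinsing might act mainly on scarce species, which are the ones this host filter tends to erase. It could take away about two of every three detected species while leaving composition plots almost unchanged. Subtracting baseline would not recover them. Nor does the instrument protect me, since the same aligner still accepts short local matches. I'll have to establish the actual size on these libraries.

I need every visit processed two ways against T2T-CHM13, using default end-to-end alignment in one run and the script's settings in the other. I'll require both mates to survive and hold Sylph constant. For each swab I'll calculate 1 − (sensitive count / default count), then see whether that loss varies by period.

Next I'll estimate the rinse effect separately from each table, comparing each volunteer's change during rinsing with their change without it. Both estimates go in the report. If they disagree, I'll call the finding filter-dependent, because I don't know which table is nearer the truth.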